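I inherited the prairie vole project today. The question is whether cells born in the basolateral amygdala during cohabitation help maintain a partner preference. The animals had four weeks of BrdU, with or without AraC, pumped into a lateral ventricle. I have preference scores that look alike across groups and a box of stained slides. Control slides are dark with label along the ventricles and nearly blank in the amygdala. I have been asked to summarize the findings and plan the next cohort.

If I rushed, I would write that bonding needs no new amygdala cells, without knowing whether we removed any. In rats, ventricular BrdU and AraC seem to act mostly on periventricular progenitors, even over a month. That evidence is thin and may not transfer to voles, but I don't know where our cells are born, so I'll assume we missed them.

I need a label that arrives through the blood. Both groups will get daily intraperitoneal BrdU throughout treatment, with none in the pump. I'll find the lowest dose that counts reliably without affecting growth, and treat the counts as relative.

Better staining still won't tell me whether AraC gets there. Before committing a full cohort, I'll compare AraC with vehicle in the amygdala and a periventricular control, computing 1 − (mean AraC count ÷ mean vehicle count) for each.

If both drop, I go ahead. If neither drops, I troubleshoot pumps and dose. If only the control drops, I need validated local infusion or another target. For now, my summary will say the question remains open.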